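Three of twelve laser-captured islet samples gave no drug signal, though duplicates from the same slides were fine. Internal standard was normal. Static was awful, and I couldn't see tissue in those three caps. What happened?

Most likely the islets never reached the caps, or jumped out, because of static. The normal internal standard shows that sample processing and detection worked, but cannot show that tissue was present. Record these three as collection failures rather than zeros, and use the duplicates.

To confirm, inspect the slides. Empty outlines with stray pieces nearby support static. Islets still in place suggest incomplete cutting or lifting, which calls for refocusing the laser and slightly increasing its energy.

For the next collection:

1. Run an ionizer near the stage and treat the slides, tubes and holder before loading. Aim for about 40 to 50% humidity, avoiding condensation, which can redistribute drug.
2. Use adhesive caps or, if your system allows, about 20 µL of collection liquid in each cap. Check new caps for assay interference and drug recovery.
3. Ground yourself, avoid synthetic clothing, and don't wipe the tubes, since rubbing charges them.
4. Count and photograph the pieces in each cap, and normalize to the area actually recovered. Partial losses are easier to miss because they give plausible but low results.
5. Close the tubes gently and spin them down before reopening.

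If you need replacements, cut them from the same slides or adjacent sections. Also check the other nine results against their duplicates for signs of partial loss.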